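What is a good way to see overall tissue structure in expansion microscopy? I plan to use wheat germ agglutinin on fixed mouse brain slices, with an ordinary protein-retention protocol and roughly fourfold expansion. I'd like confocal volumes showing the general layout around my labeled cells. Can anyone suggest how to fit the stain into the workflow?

Most people would use dye-conjugated WGA, see a bright slice, and go on to AcX and gelation. However, WGA signal is poorly retained that way, and whatever remains is diluted 64-fold. Antibody retention figures won't predict it.

You get a brighter result by attaching the stain to streptavidin acrylamide, which has its own anchors. For 100 µm slices:

1. Permeabilize mildly, give 16.7 µg/mL biotinylated WGA for 20 hours at room temperature, and wash.
2. Give 20 µg/mL streptavidin acrylamide for another 20 hours at room temperature, and wash. Keep free biotin out, or it will block the readout.
3. Continue with AcX, gelation, digestion and washing.
4. Leave overnight in 6 µg/mL ATTO643 biotin, wash and expand.

Not every lab sees the same loss or gain, so try it next to the direct conjugate and a streptavidin-method slice lacking WGA. Use neighboring slices and the same microscope settings, and look at the middle as well as the surface. Stay with the conjugate if it shows what you need. If it's dim and this is clearly brighter than both, use this.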